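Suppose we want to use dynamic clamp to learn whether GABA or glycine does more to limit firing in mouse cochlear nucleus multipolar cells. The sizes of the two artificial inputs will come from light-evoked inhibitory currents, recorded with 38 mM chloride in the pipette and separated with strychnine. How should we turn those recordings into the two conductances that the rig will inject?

Each receptor contributes I = g(V − E), where g is conductance and E is reversal potential. Therefore:

I_GABA/I_gly = (g_GABA/g_gly) × (V − E_GABA)/(V − E_gly).

Because both pass chloride, it is tempting to cancel the last factor. Yet in these cells E_GABA can lie 10–15 mV below E_gly, and up to about 30 mV below calculated ECl. Recording near E_GABA would make you inject far too little GABA conductance.

Labs differ on this separation, so measure both reversals in about five cells, with drug-free recordings of equal length to gauge drift.

Differentiating gives dI/dV = g for a locally linear response, which eliminates E. That argues for using slopes, although their accuracy against single-voltage ratios is untested here.

Step from −107 to +13 mV before and during 2 µM strychnine, correcting voltages for junction potential and series resistance. The surviving current is GABA-A, provided gabazine abolishes it, and the difference estimates glycine. If the zero crossings separate beyond drift and error, scale the injected inputs from each curve's slope at −60 mV.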